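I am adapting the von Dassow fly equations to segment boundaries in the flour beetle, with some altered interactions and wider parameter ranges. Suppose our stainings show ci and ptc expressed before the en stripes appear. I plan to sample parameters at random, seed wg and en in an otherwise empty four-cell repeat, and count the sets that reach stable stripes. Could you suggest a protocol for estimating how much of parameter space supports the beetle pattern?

Start ci, ptc and their proteins at a steady state calculated separately for each parameter set. Your stainings would put these regulators in the tissue before en, and an empty start leaves them out. In the four-cell fly model, that omission misses most sets that can pattern, and the steady-state start finds about six times as many. The gain with your equations is unsettled, but this is the place to begin.

1. Hold EN and HH at zero. Set your rate equations for ci, CI, CN, ptc and PTC equal to zero and solve them together. This supplies starting values without assuming that beetle embryos ever reach them.
2. Assign the solution to the expressing cells. If the domains match the fly arrangement, that means every cell outside the en stripe, including the wg cell, with zeros inside the stripe.
3. Set wg to 1 in one cell of each repeat, and en and EN to 1 in its posterior neighbor.
4. Calculate the intracellular and extracellular WG levels at which transport and decay balance production from that stripe, and start there. This appears to add little in the fly model.
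5. Leave species that are absent at this stage at zero, then integrate and score.

As a check, use four approximate steady-state rules from the fly model, wherever you have kept the relevant interactions. Intracellular WG should exceed the half-maximal constant for wg autoactivation in the wg cell. It should fall below that constant in the neighbor. Extracellular WG reaching the en cell should exceed the constant for en activation. CN in cells without EN should exceed the constant for en repression.

Even with the better start, only about four in ten passing sets pattern in the fly model. If nearly all of yours fail, recheck the starting domains against the stainings. Build the per-set solve into the beetle screen, and report the start alongside the fraction.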